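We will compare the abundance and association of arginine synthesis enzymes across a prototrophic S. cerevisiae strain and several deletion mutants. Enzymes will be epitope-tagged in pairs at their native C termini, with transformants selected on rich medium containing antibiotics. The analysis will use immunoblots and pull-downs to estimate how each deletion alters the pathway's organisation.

Admit a tag pair to the analysis only after testing it in the genotype concerned. Neither single tags nor another genotype can stand in for this. In a background where the effect is known, tagging Arg2 plus Arg5,6 creates an arginine requirement. With SAM5 deleted, that pair grows unsupplemented, whereas Arg7 plus Arg5,6 requires arginine. The individual tags are tolerated in both cases, and rich selection plates reveal nothing.

For every pair and genotype, the panel will comprise two verified, independent double-tagged isolates and the matching untagged and two single-tagged strains. Washed suspensions at OD600 0.5 will be serially diluted tenfold and spotted, 3 μL each, on minimal medium containing either no arginine or 1 mM.

If either isolate trails its controls without arginine, the pair will be withheld, and the failure will not be scored as lost binding. Any redesigned pair must qualify afresh. Abundance will be estimated from single-tagged strains, and paired pull-downs will proceed only where both isolates match their controls.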